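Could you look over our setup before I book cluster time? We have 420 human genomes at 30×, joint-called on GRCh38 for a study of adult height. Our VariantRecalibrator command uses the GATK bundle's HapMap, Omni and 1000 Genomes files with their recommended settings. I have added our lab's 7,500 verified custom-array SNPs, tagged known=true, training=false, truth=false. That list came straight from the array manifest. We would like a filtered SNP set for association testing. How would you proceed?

I would run it as written. A small array list needs attention when it serves as training or truth. In those roles, markers that sequence poorly teach the model to tolerate artifacts and pull down the cutoff of a high-sensitivity tranche. You would then hard-filter the list on your own callset's annotations first.

Your list has both roles switched off. The known flag only divides variants into known and novel for reporting, so these markers influence neither the fitted model nor its threshold. Cleaning the list would not change which SNPs pass.

Here is the plan.

1. Confirm that every resource uses GRCh38 coordinates.
2. Run VariantRecalibrator in SNP mode on the raw joint calls, leaving the bundle's flags and priors as they are.
3. Look over the model plots and the transition-to-transversion ratios of novel SNPs across tranches.
4. Run ApplyVQSR at your usual sensitivity, tightening it if those diagnostics suggest noise.
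5. Continue to your normal sample and genotype checks before testing for associations with height.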